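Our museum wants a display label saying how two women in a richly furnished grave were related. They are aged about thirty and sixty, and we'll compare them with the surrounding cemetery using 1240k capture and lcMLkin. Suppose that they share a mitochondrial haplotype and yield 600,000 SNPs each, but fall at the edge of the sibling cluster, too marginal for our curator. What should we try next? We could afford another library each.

Another library would refine the same summary that left you unsure. More data reduce random scatter, but need not remove an error whose source is unknown, and may just make a wrong answer more persuasive.

The summary here is k0, an estimate of how much of the genome the women don't share by descent. It can come out too high for a mother and daughter. Even if extra reads moved them to the middle of the cluster, you might still print "sisters" wrongly. Parent–offspring pairs can turn up there with more than 500,000 SNPs each, and nobody can yet say why or how commonly.

Use your existing data to map their sharing, as I would advise even for a central point. Impute each woman on her own with GLIMPSE and run ancIBD, keeping segments over 12 cM. A few very long segments spanning almost all the autosomes indicate mother and daughter, while more pieces covering about three quarters indicate sisters. Next, plot pseudo-haploid mismatch in smoothed 1 Mb windows. Mother and daughter stay around three quarters of the cemetery's unrelated rate, while sisters also have long stretches at half and at the full rate.

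If the plots agree, use their answer, without assuming that the woman who died older was the mother. If they disagree, have the label say "sisters, or mother and daughter".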